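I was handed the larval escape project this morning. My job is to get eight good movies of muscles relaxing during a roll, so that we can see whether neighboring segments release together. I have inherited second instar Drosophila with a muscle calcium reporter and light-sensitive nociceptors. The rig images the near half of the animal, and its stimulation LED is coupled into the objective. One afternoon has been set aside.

The stimulus arrives from the side I am watching. Since larvae roll toward nociceptive input, about four movies in five should show muscles tightening into the C-bend, with relaxation hidden on the far side. Eight useful movies could cost me around fifty rolls. I would rather drive the Goro command neurons, which sit downstream and can reveal either phase, so I will ask for that stock. The proportion is not well established across rigs, so meanwhile I will spend the afternoon counting how often muscles enter or leave the bend on ours.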